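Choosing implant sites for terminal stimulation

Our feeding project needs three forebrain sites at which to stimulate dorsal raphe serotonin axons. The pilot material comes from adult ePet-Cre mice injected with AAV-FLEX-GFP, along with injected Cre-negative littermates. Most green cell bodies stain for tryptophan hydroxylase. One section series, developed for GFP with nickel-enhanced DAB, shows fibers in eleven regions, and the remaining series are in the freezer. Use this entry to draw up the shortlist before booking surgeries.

1. **Shortlist a region only after confirming that its GFP axons are themselves serotonergic.** FLEX vectors can express without Cre, and about two thirds of dorsal raphe neurons are non-serotonergic. Even with mostly correct cell bodies, stray axons could converge and send you to the wrong implant site.

2. **Locate candidates in the DAB series,** which shows faint fibers best. Look for winding, varicose axons, since straight, smooth ones are passing through.

3. **Triple-label adjacent sections covering the raphe and all candidates,** so identity can be read in individual fibers. Use chicken anti-GFP (1:1,000), goat anti-serotonin transporter (SERT, 1:5,000) and rabbit anti-serotonin (1:5,000) in PBS with 0.2% gelatin and 0.25% Triton for 48 hours at 4°C. Follow with spectrally distinct donkey secondaries (1:200) for two hours at room temperature. Titrate until fine axons are clear.

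4. **Collect confocal stacks at 63×/1.4 and one Airy unit.** SERT or serotonin must track the GFP fiber through successive planes, because crossing axons can mimic overlap.

5. **Divide colabeled GFP length by total GFP length for each region and mouse.** Pooling could hide a bad field. Expect roughly 1–10% of labeled ascending axons to be non-serotonergic. That range rests mainly on high-titer lox-stop-lox vectors, and the frequency of false targets is unknown, so measure your own preparation.

6. **Log GFP-only fibers as unconfirmed,** since real serotonin axons can stain weakly. Check staining against GFP-negative serotonin axons at the same depth, and inspect the same regions in the Cre-negative mice for leak.

7. **Establish the source from labeled cell bodies.** Co-injected beads underestimate viral spread, and varicosity shape does not reliably show origin. If labeling crosses subnuclei, try 10–25 nl about 200 µm off target, accepting more poorly labeled mice.

8. **Choose the three sites from confirmed fields.** Scrutinize sparse or surprising candidates most, since a few stray axons could explain them.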